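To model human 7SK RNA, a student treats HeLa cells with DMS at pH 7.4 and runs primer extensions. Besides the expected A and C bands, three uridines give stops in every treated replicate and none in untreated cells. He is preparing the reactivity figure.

**Should he erase the three bands?**
No. They belong in the figure, marked separately, although only A and C supply folding restraints.

**Do they demonstrate an unusual fold?**
No. They could be pseudouridines, which sequencing reads as U and which seem more DMS-reactive. Evidence for this is thin and varies between labs, so he must check.

**How can he check?**
He should treat DMS-free cellular RNA with the carbodiimide CMCT, strip ordinary G and U adducts with alkali, and repeat the extension. Surviving stops absent without CMCT indicate probable pseudouridines.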